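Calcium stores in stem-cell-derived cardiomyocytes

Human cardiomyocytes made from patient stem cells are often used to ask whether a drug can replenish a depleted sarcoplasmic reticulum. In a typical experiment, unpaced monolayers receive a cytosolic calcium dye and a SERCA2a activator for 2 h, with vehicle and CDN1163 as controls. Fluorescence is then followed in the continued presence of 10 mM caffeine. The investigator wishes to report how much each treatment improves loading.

Two measurements are required from every well. Amplitude is peak minus baseline, expressed as a percentage of the mean vehicle amplitude for the same cell line and plate. Half-decay is the interval between the peak and the loss of half that amplitude. Allow two to three minutes of recording, and report a lower bound if the halfway point is never reached.

Expressing rescue relative to the positive control is unsafe. In mouse HL-1 cells, CDN1163 increases amplitude but also prolongs decay with dose, by an order of magnitude or more. Since decay under caffeine depends chiefly on Na⁺/Ca²⁺ exchange, this suggests a separate action on clearance, which enlarges integrated signals and possibly the peak. A cleaner drug may look weak by comparison. The effect is not established in human cells, so pilot a CDN1163 dilution series first.

A larger amplitude with vehicle-like decay supports improved loading. Treat markedly slowed wells as confounded, using twice the vehicle half-decay as a provisional limit adjusted to replicate variability. Attributing slowing to the exchanger requires direct measurement.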